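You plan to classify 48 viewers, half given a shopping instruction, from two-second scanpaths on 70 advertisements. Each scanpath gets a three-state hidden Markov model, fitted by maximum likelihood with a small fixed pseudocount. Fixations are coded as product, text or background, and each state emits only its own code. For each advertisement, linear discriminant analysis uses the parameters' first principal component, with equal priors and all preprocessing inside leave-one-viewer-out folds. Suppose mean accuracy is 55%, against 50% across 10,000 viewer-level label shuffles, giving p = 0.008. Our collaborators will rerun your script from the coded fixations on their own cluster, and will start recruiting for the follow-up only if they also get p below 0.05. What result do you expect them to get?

The collaborators will start from the same coded fixations and run the same script, so this is a question about repeating a computation. With no new viewers, the modest 55% accuracy has no opportunity to regress toward chance. The natural expectation is another p near 0.008.

If they ran everything correctly and still got more than 0.05, my first suspect would be the hidden Markov fits. Such models can settle into different local optima or swap state labels, and two seconds supplies only a handful of fixations. That could scramble the parameters entering the principal component. Here, though, each state emits only its own code, so the states are observed and their identities fixed. Fitting reduces to counting starts and transitions, adding the pseudocount and normalizing. Even a state that is never visited gets a defined row. Initialization has nothing to change.

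A different linear algebra library could reverse the sign of the first component, but the discriminant would reverse with it and make the same predictions. Tied eigenvalues or borderline cases might alter a few decisions. With 3,360 classifications contributing to the mean, a few would barely register.

That leaves the shuffles, which may use a different random stream. A p of 0.008 corresponds to about 80 exceedances in 10,000, with a standard deviation of about nine. Reaching 0.05 would take about 500, far beyond that variation. Shuffling whole viewers also respects the dependence across advertisements, and preprocessing inside the folds prevents leakage, so I see nothing there that they would need to repair.

I expect them to get 55% accuracy against a shuffled mean of 50%, with p roughly between 0.006 and 0.011, and probably exactly your value if the random stream is preserved. I am very sure they will meet their criterion and start recruiting, although whether the effect holds in new viewers will remain for the follow-up to establish.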